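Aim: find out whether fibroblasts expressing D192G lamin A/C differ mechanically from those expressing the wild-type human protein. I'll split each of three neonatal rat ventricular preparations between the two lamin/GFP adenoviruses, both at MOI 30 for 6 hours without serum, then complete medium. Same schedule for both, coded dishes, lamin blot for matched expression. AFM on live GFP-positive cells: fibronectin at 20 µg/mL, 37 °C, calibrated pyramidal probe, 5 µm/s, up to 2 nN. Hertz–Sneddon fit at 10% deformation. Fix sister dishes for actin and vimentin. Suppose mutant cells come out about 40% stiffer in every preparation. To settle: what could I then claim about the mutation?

I first wonder what the virus does, since adenoviral entry, GFP expression and serum withdrawal can all alter spreading and the cytoskeleton. But both arms receive these at the same MOI and on the same schedule, in cells from the same preparation. To produce a 40% gap, infection would have to differ substantially between the two stocks. Titres are imperfect, but matched lamin expression argues against a large difference in effective dose, and selecting GFP-positive cells avoids dilution by untransduced ones. Infection may shift both baselines, but it is unlikely to explain their separation.

Next I ask whether the fitting error really cancels. If mutant cells were flatter, a fixed indentation would sense more of the dish and make them seem stiffer. Fitting at 10% of local cell height keeps that contribution modest, roughly ten percent or so, and similar in both arms. The remaining difference should fall well short of 40%, provided I probe the same region of each cell. Tip geometry is shared, as is the speed, although 5 µm/s includes some viscous resistance and so gives an apparent modulus.

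I also consider that extra lamin A can itself stiffen nuclei. Wild-type human lamin expressed at the same level is the appropriate comparator for that. An abundance difference large enough to explain the result in all three preparations should be visible on the blot.

I would therefore claim that expressing D192G lamin A/C makes neonatal rat cardiac fibroblasts about 40% stiffer, in apparent Young's modulus under these conditions, than expressing comparable amounts of the wild-type human protein. That is reasonably attributed to the mutation, acting alongside endogenous rat lamins. I would not yet locate the change in the nucleus, because indentation also senses the cortex and cytoskeleton. The actin and vimentin images could suggest a route, while leaving the mechanism and its relevance to cardiomyopathy open.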